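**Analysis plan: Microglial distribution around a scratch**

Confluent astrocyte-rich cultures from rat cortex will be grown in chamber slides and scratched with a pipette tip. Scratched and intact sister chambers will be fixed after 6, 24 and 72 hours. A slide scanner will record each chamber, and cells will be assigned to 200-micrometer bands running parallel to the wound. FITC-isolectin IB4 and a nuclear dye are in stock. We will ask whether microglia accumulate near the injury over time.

The natural first choice is to map IB4-positive objects against distance. However, round, activated microglia near the wound may stain brightly while ramified cells farther away vanish into the astrocyte background. This could create a gradient even if density were uniform, and a lower threshold would add background objects. Our maps will therefore use Iba1, which labels both forms.

1. Chambers will receive 4% paraformaldehyde for 25 minutes, 0.1% Triton X-100 for permeabilization, and 2% donkey serum for two hours.
2. Rabbit anti-Iba1 will be applied overnight at 4°C, titrated from 1:800 until thin processes are distinct in intact cultures. Our fallback is anti-CD11b (OX42, 1:50).
3. A one-hour Cy5 secondary incubation will be followed by nuclear dye and FITC-IB4 in calcium-containing buffer. Sister chambers will be processed together.
4. Scanner settings will stay constant. Software will sample at least ten random fields per band without reference to lectin signal.
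5. Every nucleus within an Iba1-positive body will enter the total.
6. Round cells that outshine neighboring astrocytes in the IB4 channel will be counted separately, using fixed size and intensity limits derived from coded, hand-scored images.
7. For each band and time, we will compare scratched and intact chambers on total density and on the proportion of Iba1-positive cells that are round and IB4-bright.

Only a rise in total density will count as accumulation. A larger round proportion will be called activation only with support from a marker such as MHC II.

The loss of ramified cells is known only qualitatively. We will estimate it in intact chambers by marking lectin-positive cells with Iba1 hidden, then calculating detection rates for round and ramified Iba1-positive cells. Specificity controls cannot supply those rates.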